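Slow growth of the yeast X-33 in minimal medium is easily blamed on the carbon source. In fact, although sold as wild type, the strain has a faulty enzyme for making histidine, and grows faster when that amino acid is supplied.

Similarly, a plasmid-backbone PCR band from *Bacillus* WB800 seems to prove transformation. But its chromosome retains vector DNA from its construction, so untouched cells can give the band too. In both cases, the strain's history passes for an experimental result.

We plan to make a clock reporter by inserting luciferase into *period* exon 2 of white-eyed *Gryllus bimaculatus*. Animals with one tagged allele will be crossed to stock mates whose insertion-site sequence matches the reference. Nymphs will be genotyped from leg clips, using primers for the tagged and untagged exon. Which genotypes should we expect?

Ordinarily, half would show both products and half only the untagged one. That assumes, as with the microbes, that the stock matches its label. Here the possible legacy is a large *period* deletion, known from one white-eyed colony, which removes exon 2 and mimics a knockout. Carriers sequence as wild type.

With a carrier mate, about a quarter of the nymphs would show only the tag and look homozygous, although they have just one copy. No supplement corrects this, so clear the breeders first.

1. Amplify exons 1, 2 and 3 and an unlinked control from virgin candidates.
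2. Record repeated failure of only exons 2 and 3 as a suspected homozygous deletion.
3. Validate a quantitative PCR for exon 2 against a single-copy autosomal gene. Accept founders near 1, indicating two copies, and exclude those near 0.5.
4. Breed single pairs. Call a reporter animal homozygous only if it has two copies and both parents carried the tag.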